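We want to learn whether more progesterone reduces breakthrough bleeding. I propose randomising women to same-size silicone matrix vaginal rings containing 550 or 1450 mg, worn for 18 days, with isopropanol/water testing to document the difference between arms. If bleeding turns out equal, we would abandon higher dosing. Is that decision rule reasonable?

No, because both arms would receive nearly the same dose. In these rings, release during wear barely rises between 375 and 1500 mg, although solvent release roughly triples. Equal bleeding would therefore tell you nothing about higher dosing.

Before randomising, have a few rings of each strength worn for 18 days. Subtract leftover progesterone from loading, making sure plenty remains, and compare the amounts released. Base each arm's predicted exposure on its own result. Launch the bleeding trial only once you have two treatments that deliver clearly different amounts.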